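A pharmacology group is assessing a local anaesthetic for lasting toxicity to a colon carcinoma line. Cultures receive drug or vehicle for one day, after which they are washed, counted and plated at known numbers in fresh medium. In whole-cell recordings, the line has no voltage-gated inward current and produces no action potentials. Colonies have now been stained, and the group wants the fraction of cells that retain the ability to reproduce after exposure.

Begin with a single plated cell. Let p be its probability of forming a colony after vehicle treatment. If N cells grow independently, the expected count is C = N × p.

Now let exposure leave a fraction S of those cells able to reproduce. If removing the drug also changed their chance of forming a colony by a factor R, the expected count would be C = N × p × S × R. Counts alone would reveal only the product S × R.

Electrical rebound can supply such a factor. Excitable tumour cells silenced for a day may become overactive after washing, pushing R above one and even giving more colonies than controls. Testing their need for firing requires a block maintained throughout growth.

Although local anaesthetics block sodium channels, this line has no voltage-gated inward current and does not fire. There are no spikes to suppress or to rebound, so that factor drops out. The ordinary clonogenic calculation follows.

1. Count colonies of at least 50 cells, using plates on which they are well separated.
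2. Estimate plating efficiency from the vehicle plates as p = vehicle colonies / vehicle cells plated.
3. Rearrange the treated equation to obtain S = treated colonies / (treated cells plated × p).
4. Check that counts rise roughly in proportion to the number plated, since the derivation assumes independent growth.
5. Calculate S separately for each independent experiment, using its own vehicle plates and pooling its technical replicates.
6. Average log S across experiments, form a confidence interval and back-transform. If a condition yields no colonies, report an upper bound and plate more cells next time.

The result is the surviving fraction among the cells recovered and plated. A value below one indicates a lasting loss of reproductive capacity, and treatment followed by washing is the right design for measuring it.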